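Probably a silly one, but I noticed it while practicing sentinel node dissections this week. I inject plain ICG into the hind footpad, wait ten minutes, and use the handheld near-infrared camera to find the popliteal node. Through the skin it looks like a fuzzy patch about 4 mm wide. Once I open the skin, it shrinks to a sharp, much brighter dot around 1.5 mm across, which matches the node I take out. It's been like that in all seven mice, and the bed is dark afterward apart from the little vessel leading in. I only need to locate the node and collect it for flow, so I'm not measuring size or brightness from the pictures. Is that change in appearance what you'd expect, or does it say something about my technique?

Yes, that's exactly what you'd expect, and your technique sounds fine. Skin and fat scatter near-infrared light, spreading the node's signal into a wider, dimmer patch. Opening the skin removes much of that scattering, so you see something close to its true size, and 1.5 mm is reasonable for a mouse popliteal node.

The dark bed afterward is good evidence that you removed the right thing, and the little vessel is the afferent lymphatic, still carrying ICG from the footpad.

Carry on as you are. For flow, lift the node by the adjacent fat to avoid crushing it, trim it, and put it straight into cold buffer with about 2% serum.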